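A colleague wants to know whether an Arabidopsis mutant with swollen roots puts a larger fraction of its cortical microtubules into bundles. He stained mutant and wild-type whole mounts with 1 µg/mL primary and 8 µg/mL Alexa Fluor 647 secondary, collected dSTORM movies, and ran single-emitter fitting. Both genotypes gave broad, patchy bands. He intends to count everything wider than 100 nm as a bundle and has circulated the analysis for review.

A bundling fraction calculated now could count blurred single microtubules as bundles, and could turn extra background in thicker roots into an apparent phenotype. The likely culprit is the 8 µg/mL secondary. Illumination that reaches beyond the wall also excites dye deeper in the root, while heavily coated filaments emit overlapping signals that the software misplaces. Changing the width cutoff cannot recover those positions.

He should restain with roughly a hundred to two hundred times less secondary. Fresh roots need fixation, mild wall digestion and 20 minutes in 1 mg/mL sodium borohydride. With the primary unchanged, he should test Alexa Fluor 647 F(ab')2 at 0.02, 0.04, 0.1 and 0.4 µg/mL for three hours at 37°C, followed by washing and postfixation. Freeze shattering is best avoided because it may break the network being measured.

Each movie should contain 20,000-30,000 frames at approximately 20 Hz, illuminated just short of the critical angle, with drift beads and blinks two to three frames long.

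He can then rank conditions by σ² = (s² + a²/12)/N + 8πs⁴b²/(a²N²), using the point spread function's standard deviation s, pixel size a, event photon count N and background noise b in photons per pixel. The background term must stay in. The winner has the smallest σ without loss of continuity. Lingering haze argues for more dilution, whereas sparse blinks and interrupted filaments point to underlabeling or damage.

Before counting, he should overlay about 30 isolated, point-like clusters per genotype and check their full width at half maximum against 2.35σ, hoping for about 40 nm. Bundling becomes comparable once both genotypes show similar precision, single filaments 50-60 nm wide, and resolvable neighbors about 70 nm apart.

Success with such dilute staining is inconsistent across labs, so he should confirm the chosen concentration in both genotypes.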